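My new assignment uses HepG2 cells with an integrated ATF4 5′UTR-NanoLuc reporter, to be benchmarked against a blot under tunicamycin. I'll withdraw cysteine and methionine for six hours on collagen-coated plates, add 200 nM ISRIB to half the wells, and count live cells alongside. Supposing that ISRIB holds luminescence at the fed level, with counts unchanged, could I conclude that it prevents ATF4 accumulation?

Dying cells would dim the signal, but steady counts dispose of that.

What bothers me more is borrowing confidence from one stress to interpret another. An indicator shares only part of its target's regulation, and the unshared parts may matter little in one state and greatly in the next.

My construct reports translation through the leader, whereas ATF4 abundance also reflects its transcription and decay. Starved cells might also struggle to make the enzyme. I could therefore write "prevents" when the truth is "reduces".

That is what happens in HEK293T cells: under this starvation, ISRIB fully suppresses a weakly induced luciferase reporter yet leaves an intermediate ATF4 band, though both readouts are blocked under ER stress. The reason is unresolved, and I can only suspect the same of HepG2 and NanoLuc. To find out, I'll take blots and luminescence at six hours from fed, starved and tunicamycin wells, each with and without drug. I'll confirm that starvation raises each signal well clear of the scatter, then work out separately what fraction of each rise ISRIB removes. I'll write "prevents" only if the band, too, stays at the fed level.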